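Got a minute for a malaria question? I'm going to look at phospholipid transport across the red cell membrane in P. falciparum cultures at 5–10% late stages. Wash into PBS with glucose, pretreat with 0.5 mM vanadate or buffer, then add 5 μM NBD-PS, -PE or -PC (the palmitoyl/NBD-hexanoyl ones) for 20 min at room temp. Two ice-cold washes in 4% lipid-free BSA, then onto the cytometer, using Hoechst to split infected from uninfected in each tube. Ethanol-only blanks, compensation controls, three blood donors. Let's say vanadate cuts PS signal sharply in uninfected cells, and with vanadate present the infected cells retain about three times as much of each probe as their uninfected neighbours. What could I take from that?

You could conclude that uninfected cells take up PS mainly through a vanadate-sensitive flippase, and that infected cells have extra, vanadate-resistant lipid internalisation with little headgroup preference. That is the pattern you'd expect from increased scrambling.

The BSA washes strip probe from the outer leaflet, so what remains has been internalised. Vanadate inhibits the P-type ATPase that normally pulls PS inward, which explains the drop in uninfected cells. PC is a poor substrate for that pump, so seeing it rise alongside PS and PE, with the pump inhibited, points to a nonselective route.

I did wonder about the parasite's new permeability pathways, but those mainly carry small, water-soluble solutes and ions. Your probes are roughly 750 to 800 Da, carry a palmitoyl chain and partition rapidly into the outer leaflet, leaving little free monomer to pass through an aqueous channel. Such channels are very unlikely to supply a threefold increase for all three lipids.

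The comparison is also well matched, since infected and uninfected cells in each tube see the same probe, inhibitor and washes. Subtract each population's ethanol blank, work out the infected-to-uninfected ratio for each lipid and donor, and report about threefold greater vanadate-resistant internalisation at 20 minutes, consistent with increased scramblase activity.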